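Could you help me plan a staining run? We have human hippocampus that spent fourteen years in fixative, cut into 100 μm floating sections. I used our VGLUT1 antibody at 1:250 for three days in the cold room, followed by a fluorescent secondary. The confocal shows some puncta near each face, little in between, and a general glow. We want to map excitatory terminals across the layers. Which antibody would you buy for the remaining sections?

Hold off on buying one. Puncta at both faces suggest that the epitope survives and too little antibody reached the interior. Renewing the primary often corrects this without retrieval or clearing.

1. Reduce the glow by leaving unstained sections in phosphate-buffered saline under your culture hood's ultraviolet lamp for 18–24 hours.
2. Give them 30 minutes in 0.3% Triton X-100, then two hours with 2% horse serum added.
3. Most importantly, run three consecutive 72-hour primary incubations at 4 °C on a shaker, each with newly diluted antibody in blocking solution. Stay at 1:250.
4. Wash, then give two separate two-hour incubations in fresh secondary at room temperature.

Experience at 100 μm is limited, so first pilot one, two and three rounds on neighboring sections, with a no-primary control. Hold the confocal settings constant, subtract background and plot intensity through the depth. Adopt the shortest schedule that fills the central trough with convincing puncta. Budget about eleven days, and shop for another VGLUT1 antibody if the third round still fails.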